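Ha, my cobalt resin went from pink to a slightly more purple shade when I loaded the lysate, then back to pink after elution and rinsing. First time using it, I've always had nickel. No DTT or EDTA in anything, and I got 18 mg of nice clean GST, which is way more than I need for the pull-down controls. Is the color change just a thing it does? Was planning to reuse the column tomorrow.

Yes, that's normal, and you can reuse it tomorrow. Cobalt's color depends on what is coordinated to it, so it can shift toward purple as histidines or imidazole bind and return to pink when they wash off. With the color restored and 18 mg of clean protein, there's no reason to strip or recharge it.

To get it ready:

1. Wash with about 5 column volumes of elution buffer to clear any remaining protein.
2. Follow with 5 volumes of 20 mM MES, 100 mM NaCl at pH 5.0 if you have it, as this helps remove bound imidazole. Otherwise, a thorough rinse with binding buffer will do for another run of the same protein.
3. Rinse with water and store it wet and capped at 4 °C, in buffer overnight or 20% ethanol for longer.
4. Equilibrate with 10 volumes of binding buffer before loading.

If tomorrow's protein is your pull-down bait or prey, use fresh resin if you can, since a little GST carryover could muddy the comparison. The color changes that do call for stripping and recharging are brown, usually from reducing agents, and white, from metal loss.

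Snap-freeze the spare GST in small aliquots with 10% glycerol and keep it at −80 °C, and you'll have controls for a long time.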